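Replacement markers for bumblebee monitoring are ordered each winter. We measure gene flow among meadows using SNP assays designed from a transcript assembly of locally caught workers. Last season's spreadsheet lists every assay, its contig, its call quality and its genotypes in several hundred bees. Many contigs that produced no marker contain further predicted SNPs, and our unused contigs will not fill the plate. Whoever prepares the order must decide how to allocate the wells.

1. Separate assays that failed from those that worked but were monomorphic. A single reject pile hides the most useful information in the spreadsheet.
2. Remove contigs where over about 90% of workers were heterozygous, since these probably merge duplicated genes.
3. Allocate wells to unused and failed contigs alike, moving away from the old oligo positions. Whatever stops an assay seems mostly confined to that spot.
4. Give monomorphic contigs only leftover wells, however attractive their scores or annotations. The sequencing errors or rare haplotype behind one disappointing prediction may underlie its neighbours too.
5. Within groups, prefer minor alleles seen in more than two reads. Two reads are weak support, though the benefit is unproven and rare variants will be lost.
6. Forecast markers as last season's yield × (unused-contig wells + failed-contig wells + two-thirds of monomorphic-contig wells), because the last group converts less often.
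7. Record success and polymorphism rates by group, with binomial intervals. The discount is provisional, and short exons or dense variation could make failures recur more often.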